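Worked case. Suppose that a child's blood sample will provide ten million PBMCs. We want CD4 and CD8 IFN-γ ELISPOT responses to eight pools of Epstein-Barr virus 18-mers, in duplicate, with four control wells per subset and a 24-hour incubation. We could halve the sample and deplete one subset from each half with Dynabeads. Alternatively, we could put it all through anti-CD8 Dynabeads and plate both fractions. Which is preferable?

The choice turns on whether the material captured in a separation still works. Discarding it avoids that question, but when both populations are wanted, it doubles the sample required. Keeping it is sound only if the captured cells can respond without their former neighbours, which has to be learned for each cell type.

This panel needs twenty wells per subset. At 500,000 starting PBMCs per well, halving the sample provides ten, so five of the eight pools would go untested. The single separation provides all twenty.

As it happens, CD8 cells tolerate capture. On their beads, with a high dose of 18-mers and no added presenting cells, they give about the same counts as CD4-depleted PBMCs, probably by presenting peptide among themselves. The second design is therefore better. It should not be reversed or run at one dose: on limited evidence, CD4 counts fall about threefold with bead selection, and by a similar factor at the CD8 dose.

Suspend the PBMCs at six million per ml in PBS with 2% serum. Add five to ten beads per expected CD8 cell and rock for 20 minutes at 4°C. Collect the unbound cells and clear them again on the magnet, then wash the bound cells twice. Resuspend each fraction in 2 ml of medium and plate 100 µl per well, with each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4.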